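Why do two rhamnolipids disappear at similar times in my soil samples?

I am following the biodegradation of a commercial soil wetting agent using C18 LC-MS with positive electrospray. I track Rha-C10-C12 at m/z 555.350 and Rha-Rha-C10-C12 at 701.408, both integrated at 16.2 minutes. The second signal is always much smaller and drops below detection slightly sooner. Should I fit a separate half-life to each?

An electrospray spectrum can contain di-rhamnolipid ions even when only mono-rhamnolipid leaves the column. The likely explanation is that rhamnose freed in the source attaches to intact molecules, adding 146.0579 Da. Your signals have that spacing and one retention time, so a second half-life might describe a compound that was never in the soil.

Superimpose the two chromatograms from your earliest sample. A real di-rhamnolipid should normally elute ahead of its partner. If the apex and outline match, treat them as one compound, provisionally the dominant mono-rhamnolipid.

Because a real di-rhamnolipid can shed sugar too, run standards of both types. They must separate for the retention test to mean anything. Also inject pure mono-rhamnolipid at a comparable level and watch for its heavier partner. How often this happens across instruments is unknown.

The earlier disappearance does not establish faster degradation. Weak signals reach the detection limit first, and an ion made from two molecules should in principle fall disproportionately with concentration.

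If the controls support this reading, fit only the mono-rhamnolipid and note 701.408 as a probable source artifact.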